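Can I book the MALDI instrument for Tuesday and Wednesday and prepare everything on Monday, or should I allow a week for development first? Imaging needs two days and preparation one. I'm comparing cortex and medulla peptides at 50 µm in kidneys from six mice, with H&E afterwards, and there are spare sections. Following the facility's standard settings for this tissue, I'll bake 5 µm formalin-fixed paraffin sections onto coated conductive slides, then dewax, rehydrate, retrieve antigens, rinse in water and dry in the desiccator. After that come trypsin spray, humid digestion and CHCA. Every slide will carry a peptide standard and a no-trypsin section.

The peptides begin as cross-linked proteins in paraffin-embedded tissue, so the first way to lose them is for a section to lift from its slide. Baking onto coated conductive slides addresses that, and spare sections allow an occasional failure to be replaced. Dewaxing and rehydration remove paraffin, along with many lipids and small soluble molecules, while the fixed proteins largely stay in place. This would be a concern for free endogenous peptides, but the workflow measures tryptic ones.

Antigen retrieval next reverses enough cross-linking to give trypsin access. Some residues will remain modified and some protein may leach out, limiting coverage, but cortex and medulla undergo the same treatment within each section. Retrieval salts could suppress ionisation or disturb matrix crystallisation, and the water rinse removes them before any soluble peptides have been generated. Desiccation then prevents the enzyme from landing on a wet surface.

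Digestion is where the material becomes mobile. Excess spray or condensation could spread peptides beyond a 50 µm pixel, and overly wet CHCA application could do the same. These would be reasons for development with an unfamiliar tissue or method, but the facility's settings are already standard for this tissue, and cortex and medulla are regions much larger than a pixel. No washing step follows digestion to carry the peptides away.

At acquisition, the peptide standard shows whether matrix and instrument are giving signal at the right masses, while the no-trypsin section distinguishes digestion-dependent peaks from tissue and matrix background. H&E comes after the spectra are collected, so it cannot remove analyte that is still needed. Sections waiting until Wednesday are dry and matrix-coated, and ordinary desiccated storage is adequate for that interval.

The stated one day of preparation and two of imaging fit the schedule, and no step introduces an untested condition for a development week to resolve. Book the instrument for Tuesday and Wednesday, and prepare the slides on Monday as planned.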